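Normal leg muscle sensors might persuade you that position sense survives when neurons are ablated with Trpv1-Cre, a mouse driver used for pain and temperature cells. Yet embryonic Trpv1 expression also marks some position-sensing neurons of the back, which a leg check never samples.

Similarly, more βIII-tubulin staining around cultured retina looks like more axon growth. After a loss of blood supply, however, extra glial cells crawl out, some carrying this supposedly neuronal protein. Both labels take in cells that the customary checks overlook.

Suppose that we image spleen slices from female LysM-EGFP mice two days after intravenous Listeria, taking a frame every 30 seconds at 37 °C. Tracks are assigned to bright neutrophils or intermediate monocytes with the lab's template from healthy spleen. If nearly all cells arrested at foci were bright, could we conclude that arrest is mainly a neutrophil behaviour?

Here too, one label assigns identity beyond the conditions where it was tested, so a second population could lend its behaviour to the first. Healthy spleen is our reassuring leg muscle, and monocytes could enter the bright class as glia enter the axon measurement. Because our rule uses a level, dimmer neutrophils could also drop out.

In established splenic Listeria infection, the two populations have largely overlapping EGFP intensities, so the conclusion would be unsupported. Before assigning tracks:

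1. Run uninfected and two-day infected spleens through the cytometer at identical settings, matching the imaging dose.
2. Among CD11b-positive cells, define neutrophils as Ly6G-positive, Ly6C-intermediate and monocytes as Ly6G-negative, Ly6C-high.
3. Confirm that EGFP separates the controls, and see which population shifts with infection.
4. Where overlap is substantial, report "myelomonocytic cells", or add an independent label before crediting neutrophils.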